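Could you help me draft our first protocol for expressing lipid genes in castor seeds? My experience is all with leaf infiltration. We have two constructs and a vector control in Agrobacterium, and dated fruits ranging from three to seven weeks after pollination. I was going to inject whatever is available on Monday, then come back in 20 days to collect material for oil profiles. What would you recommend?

Let each fruit's age set its injection date. A single Monday session would waste your youngest fruits, since injection at 20–30 days causes almost complete abortion, while the oldest are already finishing oil production.

1. Treat each batch as it reaches about 40 days, the period of most rapid oil synthesis. Dissect spares to check for distinct endosperm that is filling but not drying.
2. Allow for 50–60% loss even with good technique. Inject at least 2.5 fruits for each one required, and divide that total by the proportion you expect to express.
3. Collect bacteria at optical density 0.2 and suspend them in an equal volume of MS, supplemented with 30 g/L sucrose and 100 µM acetosyringone. Introduce about 300 µL into the endosperm, venting the seed with another hole.
4. After 20 days, check expression and compare survival and fatty acids against age-matched vector controls.

The timing rests on limited evidence and may move with cultivar or temperature. If unsure, try days 35, 40 and 45, follow them to harvest, and adopt the earliest that supplies enough expressing seeds.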